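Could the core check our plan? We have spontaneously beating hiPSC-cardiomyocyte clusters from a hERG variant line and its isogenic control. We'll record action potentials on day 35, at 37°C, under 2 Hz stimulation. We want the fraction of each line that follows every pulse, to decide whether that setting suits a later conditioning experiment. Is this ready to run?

We always pause when a procedure drives the activity being recorded, because it can shift both groups away from their native behaviour. In these clusters, pacing can hide a difference in action potential duration, probably by forestalling late-diastolic voltage differences. Fast rates also lose clusters with long action potentials.

Both may happen here, but they would mislead only if you were inferring how the lines repolarise unaided. You're asking how they respond to this stimulus, and a cluster that fails to follow is part of your answer.

Go ahead at 2 Hz, with the pulse settings intended for conditioning, and report the clusters captured out of all those tested.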